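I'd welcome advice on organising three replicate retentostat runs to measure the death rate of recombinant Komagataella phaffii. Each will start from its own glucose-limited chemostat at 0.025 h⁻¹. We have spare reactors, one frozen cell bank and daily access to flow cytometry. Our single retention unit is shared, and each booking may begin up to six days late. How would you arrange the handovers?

With an uncertain start, something usually ends up on standby. When that something is alive, standby can alter it in ways that persist into the measurement. Brain organoid slices kept floating for a few days can fail to attach to glass that fresh slices grip, possibly because their cut faces heal.

Your standby would be the chemostat. In this yeast, stretching it from 12 days to 18 can reduce later viability and nearly double maintenance. Delayed runs could therefore exaggerate the death rate and its variability. Why is unknown, and the evidence comes from a single strain.

Even a steady chemostat has an age that can affect adaptation to near-zero growth, so let the equipment do the waiting. Take the latest possible handover as your switch date, and time inoculation to give 12 days of continuous feeding by then, about seven volume changes. Confirm steady state and keep that date even if the unit comes early. Do this for all three runs, and report any that overruns separately.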